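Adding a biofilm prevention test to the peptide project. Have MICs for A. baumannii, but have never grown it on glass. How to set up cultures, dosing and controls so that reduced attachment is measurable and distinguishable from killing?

Add sub-MIC peptide at inoculation, and measure attached biomass and viable cells from the same wells.

- Grow starters for about 24 hours at 37°C without shaking, the same way each run. Even at matched density, shaken starters tend to give thinner biofilm on glass, leaving less room to measure prevention.
- Stand sterile coverslips half submerged in 12-well plates, with about 10^6 CFU/mL in LB, static for 24 hours at 37°C. Pilot this untreated, and recheck the MIC under these conditions.
- Dose twofold from 1/16 to 1× MIC, in triplicate on three days.
- Include untreated, vehicle, sterile and peptide-only coverslips, plus a bactericidal control.
- Rinse, stain with 0.1% crystal violet for 15 minutes, rinse, extract in 30% acetic acid in fresh wells and read at 570 nm.
- Count broth CFU at 2 and 24 hours, since regrowth can hide early killing.

Less stain with unchanged counts supports reduced attachment, while both falling suggests killing or growth inhibition. Prepare dilutions in polypropylene, as cationic peptides stick to glass and polystyrene.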